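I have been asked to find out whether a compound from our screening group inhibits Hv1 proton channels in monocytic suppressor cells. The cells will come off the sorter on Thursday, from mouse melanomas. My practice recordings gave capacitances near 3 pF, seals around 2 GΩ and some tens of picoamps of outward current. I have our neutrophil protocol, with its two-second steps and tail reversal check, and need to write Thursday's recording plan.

That reversal check would cost me good cells. Their tails will be so small that leak drags reversal toward zero, and repeated long steps appear to damage them, though I should watch for that myself.

I'll use strongly buffered solutions with impermeant ions, pH 6.2 inside and 7.4 outside. Holding at −80 mV, I'll ramp from −60 to +150 mV over two seconds, every 15 seconds. My seals alone pass about 70 pA near the top, so every sweep needs its own correction: fit I = aV + b over the linear, subthreshold stretch from −60 to −30 mV and subtract throughout. I'll average three stable readings at +145 mV.

A cell counts if leak and baseline are steady, current clearly exceeds subtraction error, and baths at pH 6.4, 6.2 and 5.7 reversibly shrink it while raising threshold roughly 40 mV per unit.

Back at 7.4, I'll compare plateau I(drug)/I(baseline) with time-matched vehicle. Slowly reversible ClGBI goes last, and 200 µM should remove about three quarters. Altered gating could still resemble block.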